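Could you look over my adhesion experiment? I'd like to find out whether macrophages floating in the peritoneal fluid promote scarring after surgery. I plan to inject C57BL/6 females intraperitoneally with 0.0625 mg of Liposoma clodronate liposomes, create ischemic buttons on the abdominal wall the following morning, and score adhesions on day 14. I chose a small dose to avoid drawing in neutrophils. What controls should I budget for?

Most people would start by showing an empty lavage. You will get one, but most Kupffer cells will also be gone by the time you operate, so different adhesion scores would not identify the cavity as the source.

Budget four liposome-treated and four PBS mice for a 24-hour harvest, and count total and TIM4-positive macrophages in liver, omentum and peritoneal fluid. Repeat the panel when you score adhesions, with a Kupffer gate wide enough for the TIM4-negative cells that repopulate the liver.

The omentum often joins adhesions, and its TIM4-positive fraction is down about two weeks after dosing. Some residents may be killed and replaced, or newcomers may dilute the survivors.

Next, I would attempt a rescue, although it might not disentangle the sites. Inject 100,000–200,000 purified congenic cavity macrophages intraperitoneally eight days after clodronate, then operate on these mice and matched controls. Examine the omentum for donor cells, which reach it in depleted recipients.

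For the present cohort, frame the result as the effect of depleting macrophages in several tissues.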